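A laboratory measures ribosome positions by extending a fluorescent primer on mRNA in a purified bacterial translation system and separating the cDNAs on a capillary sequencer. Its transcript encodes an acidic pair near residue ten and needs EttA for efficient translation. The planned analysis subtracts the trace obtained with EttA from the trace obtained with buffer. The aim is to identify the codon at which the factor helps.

Begin with what makes a peak. Reverse transcriptase stops at a bound ribosome, so peak area above background roughly follows the number of ribosomes reaching a codon multiplied by the fraction still there when the enzyme arrives.

At a stable stall that fraction is high, and rescue lowers it, so subtraction works. An acidic peptide, however, may make ribosomes fall off. The fraction is then near zero without EttA, and also low with EttA because rescued ribosomes move on. Subtraction can therefore miss a real site.

It follows that one treatment must retain the ribosomes. EttA-EQ2, with both catalytic Walker B glutamates changed to glutamine, binds an empty E site and cannot hydrolyse ATP to leave. It creates an initiation peak, but enough ribosomes can escape to be captured later. Since it also inhibits translation, its peaks need a specificity control.

1. Purify EttA and EttA-EQ2, repressing the growth-arresting mutant until induction.
2. Make native and neutralised templates, substituting asparagine or glutamine for the acidic pair.
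3. Translate each with buffer, EttA or EttA-EQ2, beginning at 5 µM protein. Reduce the mutant if only initiation appears.
4. Include ribosome-free controls and sequencing ladders, and mark initiation on each template with retapamulin or thiostrepton.
5. Keep only internal peaks that vanish on the neutralised template under matching treatment, and place the P site 15–16 nucleotides upstream.
6. Read a buffer peak cleared by EttA as a rescued stable stall. A peak absent with buffer but present with EQ2 suggests a captured unstable complex, and a weaker peak with active EttA is compatible with rescue.
7. Test reporter point mutations, because the P site may lie beside the causal codon.

The evidence for this approach is qualitative and narrow. Drop-off remains an inference unless checked separately, for example by detecting released peptidyl-tRNA.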